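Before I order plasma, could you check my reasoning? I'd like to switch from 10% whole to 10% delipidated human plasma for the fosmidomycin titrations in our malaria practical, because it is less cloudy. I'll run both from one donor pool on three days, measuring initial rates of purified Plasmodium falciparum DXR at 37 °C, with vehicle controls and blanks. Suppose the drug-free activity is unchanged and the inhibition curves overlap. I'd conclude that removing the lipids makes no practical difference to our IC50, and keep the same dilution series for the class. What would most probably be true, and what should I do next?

What connects the plasma to your IC50? It could alter the free drug concentration, the enzyme's activity or the NADPH signal. I'll take those in turn.

Could lipids hold back fosmidomycin? That seems unlikely. It is a small, very polar, charged phosphonate with little plasma protein binding. I would not expect it to partition into lipoproteins, especially in 10% plasma. Your enzyme is purified, so membrane transport and the parasite's need for lipids do not enter into it.

Could delipidation change something else? It might leave solvent behind or shift the divalent metal that DXR needs. Citrate or EDTA in the plasma could also bind that metal. But you are using one donor pool, and an important processing effect should alter the drug-free rate or move the curve. You are supposing that neither happens.

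Could the signal mislead you? Cloudiness and background NADPH oxidation are covered by your blanks. Fosmidomycin can show slow onset of inhibition, so timing can affect the apparent IC50. That should apply equally to both plasmas when they are handled alike. Could the curves overlap only because the drug is titrating the enzyme? That can happen at high enzyme concentrations. It would limit what you could say about affinity, but your claim concerns only the working IC50 in this assay.

Is anything left untested between the comparison and its use? I see nothing important. You are measuring the same quantity, with the same enzyme and materials, that the class will measure. Three days of overlapping curves is reasonable evidence for choosing a teaching dilution series.

Most probably, removing the lipids makes no practical difference, and I am quite confident of that. Order the plasma and run the comparison as planned. If the curves overlap, switch to delipidated plasma and keep your dilution series.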